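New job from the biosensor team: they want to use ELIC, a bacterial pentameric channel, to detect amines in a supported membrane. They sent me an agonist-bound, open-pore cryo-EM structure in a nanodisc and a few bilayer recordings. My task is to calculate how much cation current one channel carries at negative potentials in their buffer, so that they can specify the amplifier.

Most people would restrain the deposited backbone and switch on the field. Yet cramped side entrances in the outer domain could then mimic rectification, leaving my inward estimate severalfold low. I'll let the protein loosen first, in four runs of about 1 µs with no field and only weak agonist tethers, since relaxation can take hundreds of nanoseconds. After the entrance widths stabilize, I'll save at least two typical frames with open, hydrated pores and restrain to those under voltage. I can't assume this transfers to ELIC, so I'll test both current directions against bilayer data.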